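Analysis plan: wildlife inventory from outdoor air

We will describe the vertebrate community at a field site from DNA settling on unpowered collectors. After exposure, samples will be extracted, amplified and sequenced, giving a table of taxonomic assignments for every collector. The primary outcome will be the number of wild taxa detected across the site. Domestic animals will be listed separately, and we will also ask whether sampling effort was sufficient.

The primary outcome will come from sterile dry cotton gauze (7.5 × 7.5 cm, on steel rings for two days), extracted whole with DNeasy Blood & Tissue. We fix this pairing beforehand because analysis cannot restore unrecovered taxa. It approximately doubles richness relative to smaller, differently mounted paraffin gauze with that material's best kit, Zymo Quick-DNA, whereas the two are nearly level when both receive Zymo.

We will deploy more than twelve collectors where access permits and plot cumulative taxa against collector number, expecting a continued rise at twelve. Detections from separate V12S-U and human-blocked Mamm02 reactions will be merged, as each alone omits around a third of the total. Non-detection will not be scored as absence.

These expectations apply to two-day winter exposures in a Queensland urban wetland, so other conditions will require a side-by-side pilot. Any difference will be attributed to the whole workflow, since paraffin's possible effects on extraction or PCR are confounded with area and mount. We will proceed with cotton and Blood & Tissue unless the pilot clearly favours an alternative.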